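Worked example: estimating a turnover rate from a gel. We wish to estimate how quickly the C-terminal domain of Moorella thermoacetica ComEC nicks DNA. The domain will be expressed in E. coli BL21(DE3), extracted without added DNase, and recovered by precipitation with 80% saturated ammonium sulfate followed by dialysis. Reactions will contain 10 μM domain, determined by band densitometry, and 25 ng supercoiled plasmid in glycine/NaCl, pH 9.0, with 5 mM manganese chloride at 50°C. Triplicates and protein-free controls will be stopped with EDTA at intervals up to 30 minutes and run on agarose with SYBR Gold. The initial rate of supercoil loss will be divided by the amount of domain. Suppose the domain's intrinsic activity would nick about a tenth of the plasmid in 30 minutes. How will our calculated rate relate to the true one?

Consider what the plasmid meets when it enters your reaction. Ammonium sulfate at 80% saturation precipitates most soluble E. coli proteins, and dialysis retains them, so your preparation is essentially concentrated lysate. Leaving out DNase avoids adding a nuclease, but removes none of the host's. BL21(DE3) retains endonuclease I, along with other enzymes that nick or relax DNA. These are supplied with divalent metal as the reaction starts, and a single cut anywhere removes a plasmid from the supercoiled band.

The activity they compete with is tiny. Assuming roughly a 3 kb plasmid and a 20 μL reaction, you have about 13 fmol of plasmid and 200 pmol of domain. Nicking a tenth means about 1.3 fmol of cuts in 30 minutes, or roughly 2 × 10⁻⁷ per domain per minute. A host enzyme making just one cut per minute would match that at less than one molecule per million of your domain. Heating to 50°C, pH 9 and carried-over RNA may suppress some host activity, but are very unlikely to suppress it that far. Densitometry counts only the ComEC band, so all the cutting gets credited to it, and protein-free controls will look reassuring because they lack the contaminants too.

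The domain's own experience matters as well. It outnumbers plasmid by about 15,000 to one, so almost no molecule cuts even once. Dividing by total domain therefore gives an apparent rate under these conditions, which is not a catalytic turnover number.

Your calculated rate will most likely overestimate the intrinsic rate greatly, possibly by orders of magnitude, with supercoils disappearing at the early time points. Purify the domain by affinity chromatography and then ion exchange or gel filtration, ideally from an endA-deficient host. Process a metal-site mutant and an empty-vector extract identically, and accept only activity that tracks the domain across fractions and disappears in the mutant.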